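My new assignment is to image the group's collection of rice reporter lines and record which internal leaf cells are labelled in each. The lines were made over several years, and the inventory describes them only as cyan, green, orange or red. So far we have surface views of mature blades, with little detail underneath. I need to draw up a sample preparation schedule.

I need the protein names before scheduling anything, because one quick fixation followed by ClearSee could make positive lines look blank. I can give mTurquoise2, mKOκ and tdTomato 1.5 hours in 4% formaldehyde under cycled vacuum. Any mClover3 blades must have their surface scraped first and then get three hours. I will view mNeonGreen lines alive, since clearing costs too much signal even after scraping or a night in fixative. These rules are only qualitative, so I will check cleared against live pieces of a positive leaf, matching depth and settings.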